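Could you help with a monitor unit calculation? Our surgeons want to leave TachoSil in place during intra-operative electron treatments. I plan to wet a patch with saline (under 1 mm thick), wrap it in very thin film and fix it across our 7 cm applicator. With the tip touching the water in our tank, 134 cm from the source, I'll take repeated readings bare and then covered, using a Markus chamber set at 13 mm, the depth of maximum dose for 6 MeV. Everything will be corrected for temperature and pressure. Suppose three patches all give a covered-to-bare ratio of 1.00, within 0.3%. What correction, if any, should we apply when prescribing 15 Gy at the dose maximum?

The monitor units depend on the dose delivered per unit at the prescription point, and the covered-to-bare ratio measures how the patch changes that quantity. A wet collagen patch is close to water-equivalent, so it acts as less than 1 mm of bolus. Electrons lose roughly 2 MeV per centimetre of water, so a 6 MeV beam gives up at most about 0.2 MeV in crossing it. With the patch against the surface, nearly all the electrons it scatters still enter the central field.

One possible objection is that the depth-dose curve is flat at 13 mm, so a chamber there can barely detect a small shift in depth. That is true, but the dose is prescribed at that same broad peak, and moving it by under 1 mm changes the reading by only a few tenths of a percent. A ratio of 1.00 is therefore both expected and relevant. The shift does show on the distal slope, where the 90% depth, at roughly 17 to 18 mm, moves towards the tissue surface by under 1 mm. This matters only if the target already has essentially no depth margin.

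A second concern is that a patch in the wound might differ from one wetted with saline. Blood is also nearly water-equivalent, and a patch that remains puffy holds extra air but little extra mass. Several millimetres of stacked patches or pooled fluid would be needed to compromise coverage appreciably, which is unlikely with a single layer pressed down in a suctioned field.

No correction is needed. Use a transmission factor of 1.00 and calculate the monitor units for 15 Gy at the dose maximum from the usual 6 MeV output for the 7 cm applicator. Record that this applies to one wetted layer, and count its thickness when checking coverage at depth.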